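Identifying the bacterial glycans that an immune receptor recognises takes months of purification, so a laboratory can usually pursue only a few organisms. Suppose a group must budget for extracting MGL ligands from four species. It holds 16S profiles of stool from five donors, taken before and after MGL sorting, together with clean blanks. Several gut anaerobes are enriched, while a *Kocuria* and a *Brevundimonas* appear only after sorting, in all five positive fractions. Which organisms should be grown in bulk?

Commit to bulk growth only after testing small pure cultures of both the enriched anaerobes and the two recurring organisms. The latter cannot receive enrichment scores, but omitting them could exclude useful ligands from the whole project. Sorting can reveal binders too scarce to detect in stool, and a cell from skin or water may carry the right glycan. Scale up species whose MGL staining is inhibited by 100 mM GalNAc and by 10 mM EGTA. Describing the two newcomers' glycans as gut-derived would require independent evidence, such as targeted qPCR on the original stool.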